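A method that cannot tell neighbours apart counts them as one. In neuroscience, responses are sorted into clusters to estimate how many task variables a brain region encodes. Correlated variables probably fall into a shared cluster, which helps to make the estimate too small.

In microbiology, biofilms are broken up and plated to count survivors. Caffeine-treated *Streptococcus mutans* resists sonication that separates controls, probably by gripping its matrix harder. Many survivors would then found a single colony. The mechanisms differ, but both tallies lose members to groups.

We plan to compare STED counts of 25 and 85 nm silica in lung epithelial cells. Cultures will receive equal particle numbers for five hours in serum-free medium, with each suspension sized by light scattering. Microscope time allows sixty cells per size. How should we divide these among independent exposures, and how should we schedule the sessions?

The design presumes that every particle will remain individually countable. Merging pushes counts downward in every replicate, so averaging cannot repair it.

| Case | Unit wanted | Object counted |
|---|---|---|
| Neurons | Variable | Cluster |
| Biofilm | Living cell | Colony |
| Silica | Particle | Spot |

Whichever size merges more could wrongly seem to enter cells less.

Here, every session could be wasted. In the absence of serum, silica that appears dispersed by scattering or centrifugation can form micrometre-wide agglomerates on membranes, saturating detectors and preventing segmentation. Switch to fresh suspensions in 10% serum, at about 9 × 10¹⁰ particles/mL. Three independent exposures of twenty cells per size are a reasonable start. Schedule a pilot first, and book the rest only when exposed cells show distinct spots at both sizes.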